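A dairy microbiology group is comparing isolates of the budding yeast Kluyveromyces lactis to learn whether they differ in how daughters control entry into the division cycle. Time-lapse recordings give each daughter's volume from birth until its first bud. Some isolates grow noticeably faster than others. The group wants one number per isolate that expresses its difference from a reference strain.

A quick ranking by volume added could report differences in growth as differences in control. To see why, let a daughter grow exponentially at rate μ for a G1 lasting T:

ln(V_bud/V_birth) = μT.

If cells waited for a target size, T would rise as μ fell, preserving the gain. Saccharomyces cerevisiae daughters doubling in 86–124 minutes instead follow approximately T = f(V_birth), regardless of μ. Adding a regulatory shift Δ gives

log gain = μ[f(V_birth) + Δ].

Thus a fifth less growth imitates a fifth less waiting, as though an inhibitor were lost, and cancels a delay of one quarter. Subtracting durations at equal birth size removes f, never involves μ, and leaves Δ.

To estimate Δ, follow at least 100 daughters per isolate, born early enough for long G1 phases to finish. Split the overlap of isolate and reference central 80% birth-size ranges into ten equal-width bins, and average the differences in median duration. Judge this against reference replicates.

The premise about T is empirical and cannot be presumed for K. lactis. First grow the reference on carbon sources spanning the isolates' rates. Interpret Δ as regulatory only if its curves of T against birth size coincide.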